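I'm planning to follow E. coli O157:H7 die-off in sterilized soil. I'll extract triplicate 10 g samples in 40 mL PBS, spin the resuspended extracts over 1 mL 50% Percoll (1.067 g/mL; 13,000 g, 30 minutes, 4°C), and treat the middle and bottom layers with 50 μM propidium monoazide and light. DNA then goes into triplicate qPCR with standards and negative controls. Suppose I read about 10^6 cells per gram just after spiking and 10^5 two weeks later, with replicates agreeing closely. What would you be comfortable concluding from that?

A freshly spiked cell is well fed and loosely attached, whereas after two weeks it is starved and may cling more firmly to soil. Poorer extraction could therefore mimic death. Recovery would have to fall tenfold to explain the whole result, however. With thorough resuspension, a smaller shift is more plausible, affecting the size of the decline more than its existence.

Once extracted, the cell spends about half an hour cold and spinning. PBS, Percoll and this force are all well tolerated by E. coli, and starvation generally makes it hardier. There is little opportunity for growth or membrane damage. Its buoyant density, roughly 1.08 to 1.10 g/mL, carries it into the collected layers, and taking both middle and bottom accommodates modest changes with age.

The cell then meets propidium monoazide, which it excludes if its membrane is intact, whether or not it can still divide. Soil fines accompanying it could shade dead cells or bind dye, letting some dead-cell DNA amplify. That would hide death rather than create a decline, and would dominate the late reading only if around a tenth of the dead cells still registered. A killed-cell spike would check this if the treated fractions are visibly turbid.

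The reasonable conclusion is that recoverable, membrane-intact O157:H7 fell by about one log, or 90%, over two weeks, leaving roughly 10^5 cell equivalents per gram. This supports real die-off with substantial persistence in this sterilized soil, although the count does not establish how many survivors are culturable.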